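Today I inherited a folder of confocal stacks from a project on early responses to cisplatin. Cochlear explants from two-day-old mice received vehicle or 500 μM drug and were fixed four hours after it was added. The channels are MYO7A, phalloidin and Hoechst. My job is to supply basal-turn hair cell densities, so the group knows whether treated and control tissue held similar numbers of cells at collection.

These images come from an antibody binding a myosin abundant in hair cells, so a count of labeled bodies tracks cell number as long as the cells retain that protein. When would that fail? A full day in 500 μM cisplatin can leave intact cells with hardly any MYO7A signal, probably because synthesis is inhibited, and the signal largely returns after a day in clean medium. With such samples I would have to score from actin and nuclei.

These explants, though, were fixed at four hours. MYO7A is still unchanged that early, even at 750 μM, so the ordinary count is appropriate.

I'll code the filenames, select equivalent stretches of the basal turn, and count MYO7A-positive inner and outer hair cells. Density is the count multiplied by 100 and divided by the segment length in micrometers. I'll average segments within each explant and compare groups with the explant as the unit, giving staining quality my usual glance along the way. I see no reason to request recovery cultures. My summary will state that the numbers describe the four-hour time point and do not predict later survival.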